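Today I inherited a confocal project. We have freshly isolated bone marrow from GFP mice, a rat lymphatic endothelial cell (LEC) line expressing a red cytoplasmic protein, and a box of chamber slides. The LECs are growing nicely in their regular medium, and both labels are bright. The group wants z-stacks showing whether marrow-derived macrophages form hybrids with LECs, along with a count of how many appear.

Hybrid counts in these co-cultures depend heavily on whether serum is present. If I keep the slides in growth medium, I'll get healthy cells and almost nothing to count. With serum withdrawn, differentiated marrow cells might make around a tenth of the red cells double-positive. The reason may be a stress response, though that is unproven.

Fresh marrow fuses poorly, so I'll start with three days of CSF-1, followed by three days of CSF-1 plus IL-4, each at 10 ng/mL. Then I'll coat the chambers with 0.2% gelatin and seed the macrophages 1:1 with LECs in DMEM with 10% FBS, densely enough to touch.

The decisive step comes the following morning, my day zero. I'll give each chamber three washes in DPBS lacking calcium and magnesium, then add low-glucose DMEM containing 10 mg/mL low-endotoxin, fatty-acid-free BSA. No serum or endothelial growth factors go back in through day five. There is no established feeding schedule, so if the medium turns acidic I'll replace a portion with the same mixture across all starved chambers.

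One co-culture will stay in 10% FBS as my negative control. Starvation can kill LECs, so I'll also follow the survival of each cell type starved alone. Combining monocultures at harvest will show how often mere overlap fools my scoring.

Each day I'll image a parallel chamber with nuclear and viability stains. My readout is 100 × live two-color cells / all live red cells. A macrophage that has swallowed a dying LEC also carries both colors, so I'll call a cell a hybrid only when both fill its cytoplasm and the stack shows multiple intact nuclei.

Support for this approach is limited to mouse myeloid cells and one rat LEC line, so I'll try one slide first. The result will describe capacity to fuse under stress and won't tell us the rate in tissue.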